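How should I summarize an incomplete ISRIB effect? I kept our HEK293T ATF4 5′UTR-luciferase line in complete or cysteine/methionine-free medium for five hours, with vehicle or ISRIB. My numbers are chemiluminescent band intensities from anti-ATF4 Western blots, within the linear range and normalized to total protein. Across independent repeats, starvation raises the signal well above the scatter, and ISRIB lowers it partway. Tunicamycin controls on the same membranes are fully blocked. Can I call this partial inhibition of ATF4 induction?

That reading is right. Trouble arises with this starvation when someone infers ATF4 protein from luciferase activity, because ISRIB can eliminate the reporter's small rise while some of the protein's rise remains. Although your cells carry the construct, your numbers come from an antibody against endogenous ATF4. You measured the very thing your claim concerns, so standard densitometry will do.

First, take the normalized intensities from one biological repeat, comparing lanes on the same membrane. Let U be fed cells with vehicle, S be starved cells with vehicle, and I be starved cells with ISRIB.

Second, compute (S − I)/(S − U). This is the share of the starvation-induced increase that the drug prevented. Subtracting U matters because basal ATF4 is not part of the induction. You have already established that the increase is well clear of the scatter, so the denominator is sound.

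Third, repeat the calculation for the tunicamycin lanes, using their own stressed and drug-treated values. Their full block shows that your ISRIB is active, and the band remaining under starvation gives you no reason to replace the stock.

Fourth, do the same for every biological repeat and show the individual fractions with their mean and a confidence interval. Include a representative membrane with its total protein stain, and show the fed lanes that received ISRIB so that any basal effect is visible.

Finally, give the concentration and harvest time with your conclusion. You could write, "At the concentration tested, ISRIB partly inhibited the increase in endogenous ATF4 after five hours of cysteine/methionine starvation."

Explaining why some ATF4 remains would be a separate project. The description you propose is supported by the data you already have.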